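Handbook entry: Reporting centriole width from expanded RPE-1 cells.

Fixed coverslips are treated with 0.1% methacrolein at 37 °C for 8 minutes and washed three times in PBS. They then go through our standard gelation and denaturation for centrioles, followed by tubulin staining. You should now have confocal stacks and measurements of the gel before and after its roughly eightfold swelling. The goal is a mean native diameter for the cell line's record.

1. Read the anchoring time in the sample record. When separate methacrolein treatment runs for 20 minutes or more, centrioles expand less than the gel, and after hours their calculated size is about 40% too small. These coverslips had 8 minutes, within the 7–10 minute optimum for this concentration and temperature, so the ordinary conversion applies.
2. Divide the gel's final width by its original width to obtain the expansion factor. Use the width after staining and re-expansion, because that is the state you imaged.
3. Select about 20 end-on centrioles with continuous staining, since tilted or broken rings give unreliable diameters.
4. Measure each ring at the same position along the centriole, because width varies from one end to the other.
5. Divide each diameter by the gel factor. For example, a 1,600 nm ring in an eightfold gel corresponds to 200 nm. No correction for anchoring is needed.
6. Report the mean, spread, marker, and anchoring conditions so that others can compare their measurements with yours.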